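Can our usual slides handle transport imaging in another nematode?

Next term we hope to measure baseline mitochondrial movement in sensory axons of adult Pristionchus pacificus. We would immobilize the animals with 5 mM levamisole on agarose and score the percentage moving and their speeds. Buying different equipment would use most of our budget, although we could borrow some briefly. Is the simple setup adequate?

Check first. In posterior touch neurons of fourth-stage C. elegans, 3 mM levamisole roughly doubles the moving fraction over drug-free membrane restraint, and your species could respond too.

Borrow a membrane trap. Image about 15 stage-matched worms per group: drugged and undrugged in that same mount, plus undrugged under the lightest workable restraint. Score moving/total and speed blind, per animal.

If restraint shifts the readouts, minimize pressure and call neither value natural. If levamisole shifts neither readout, keep your slides, matching dose and exposure time. If it shifts either, go drug-free.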